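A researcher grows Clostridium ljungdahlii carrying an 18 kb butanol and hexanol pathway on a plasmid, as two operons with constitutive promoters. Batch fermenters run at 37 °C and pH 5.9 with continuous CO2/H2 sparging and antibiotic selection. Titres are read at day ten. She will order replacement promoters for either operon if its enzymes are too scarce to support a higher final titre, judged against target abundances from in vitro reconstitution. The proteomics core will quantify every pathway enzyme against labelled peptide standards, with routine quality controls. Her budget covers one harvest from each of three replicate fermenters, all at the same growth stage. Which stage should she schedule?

The harvest has to show whether enzyme supply limits the alcohol accumulated by day ten, so it should represent the period when extra enzyme would add product. Mid-exponential phase is the customary choice for proteomics because balanced growth is reproducible. The question is whether it can stand in for that period here.

Constitutive promoters might suggest that it can. However, needing no inducer does not guarantee constant protein abundance. As growth slows, transcription and translation decline, and each foreign enzyme persists according to its own stability. Meanwhile, continuous sparging keeps supplying carbon and reductant, and this acetogen tends to favour alcohol formation once acids have accumulated and growth slackens. Much of the ten-day run could therefore depend on enzymes in cells that have stopped growing. An operon could meet its targets in exponential phase, fall below them during production, and be wrongly left alone.

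Plasmid loss could complicate a later sample by imitating weak expression. Selection makes that less likely, and few additional generations separate mid-exponential from stationary phase, so it does not justify harvesting early. Nor does measurement quality decide the timing, since labelled standards provide absolute quantities at either stage.

Day ten itself is tempting because it coincides with the titre reading. By then, however, the cells may be dying and degrading protein after production has ended for unrelated reasons, such as nutrient exhaustion. Scarcity in that sample could prompt her to replace perfectly adequate promoters. The useful window comes after growth has ended but while the cells remain metabolically active.

She should schedule all three harvests for early stationary phase, about a day after each fermenter's optical density levels off. The one precaution is to follow butanol and hexanol in small supernatant samples, which uses no proteomics budget, and bring the harvest forward if accumulation is already fading as growth slows. This stage is probably the most informative, although the exact day is uncertain until the cultures reveal their kinetics.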